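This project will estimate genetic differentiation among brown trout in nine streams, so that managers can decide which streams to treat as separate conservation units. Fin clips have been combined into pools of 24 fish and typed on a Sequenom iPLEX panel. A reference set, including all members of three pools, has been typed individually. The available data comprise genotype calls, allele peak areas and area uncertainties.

Pool frequencies are conventionally taken from raw area ratios corrected for heterozygote imbalance, but this counts background area as real alleles and assumes homozygotes read 0 and 1. Streams fixed for different alleles could then appear to share them, understating differentiation.

We will therefore subtract each peak's area uncertainty from its area in all samples, giving x for allele A and y for allele B. This can compact homozygote clusters while leaving heterozygotes almost in place. Assays with x + y below about 3 will be missing, other negative values will become zero, and p will equal atan2(y, x)/(π/2) in radians.

Reference fish will supply each SNP's three genotype means. Pool frequencies will be interpolated linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), with clamping, before differentiation is calculated.

The downstream benefit of subtraction is untested. We will plot sqrt(x² + y²) against p with and without it, and compare the three validation pools with their members' genotypes, looking especially for lost rare alleles.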